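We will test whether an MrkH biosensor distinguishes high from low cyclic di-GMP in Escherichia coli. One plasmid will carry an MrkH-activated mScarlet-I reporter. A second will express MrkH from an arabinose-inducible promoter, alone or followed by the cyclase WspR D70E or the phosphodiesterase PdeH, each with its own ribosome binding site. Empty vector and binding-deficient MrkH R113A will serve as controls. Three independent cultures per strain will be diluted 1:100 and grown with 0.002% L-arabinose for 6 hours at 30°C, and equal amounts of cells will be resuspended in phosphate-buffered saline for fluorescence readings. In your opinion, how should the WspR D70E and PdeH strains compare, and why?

The signal begins with GTP, which WspR converts to cyclic di-GMP. The D70E substitution is intended to mimic phosphorylation, and the expressed enzyme should raise the pool without its partner kinase. PdeH drains that pool by converting it to pGpG. MrkH binds cyclic di-GMP through its PilZ domain and then activates transcription, so more messenger should yield more mScarlet-I.

The first possible loss is the inducer. At 0.002%, arabinose is only about 130 µM, and a host that metabolizes it could exhaust it or induce unevenly. However, MrkH and each enzyme share a transcript, so cells making the sensor also make the enzyme. Both enzymes act catalytically, and induction would have to fail almost completely to erase their difference.

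Next, some reporter remains immature and dark. Maturation of mScarlet-I takes roughly tens of minutes, which is short against six hours of aerated growth and similar in both strains. The mature protein stays inside cells during transfer to saline, so changes in cyclic di-GMP at harvest scarcely affect the reading.

Finally, high cyclic di-GMP at 30°C can promote curli and, in some hosts, cellulose. Bright cells could remain on the vessel wall, and clumps could distort the optical density used to equalize samples. Yet the recovered cells still express the cyclase, and a normalization error large enough to conceal a severalfold difference is unlikely in a well-dispersed suspension.

The WspR D70E strain should therefore be clearly brighter than the PdeH strain, because more of its MrkH is ligand-bound and active. MrkH alone should lie between them, although it may sit close to PdeH if the host's basal pool is already low. PdeH should approach the background given by empty vector and R113A. That pattern would show that the sensor distinguishes high from low cyclic di-GMP.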